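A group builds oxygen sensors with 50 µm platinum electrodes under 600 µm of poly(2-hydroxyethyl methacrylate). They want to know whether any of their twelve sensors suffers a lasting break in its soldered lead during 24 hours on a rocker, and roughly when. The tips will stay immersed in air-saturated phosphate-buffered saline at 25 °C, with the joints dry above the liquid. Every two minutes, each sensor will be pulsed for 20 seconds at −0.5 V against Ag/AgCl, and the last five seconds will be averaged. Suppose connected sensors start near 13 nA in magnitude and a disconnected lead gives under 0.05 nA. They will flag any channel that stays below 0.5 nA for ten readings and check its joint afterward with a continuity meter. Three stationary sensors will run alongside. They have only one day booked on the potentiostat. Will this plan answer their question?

The threshold of 0.5 nA lies 26-fold below the starting current and at least tenfold above that of an open lead. For a sound sensor to be flagged, something would have to remove more than 96% of its signal for about twenty minutes.

Oxygen depletion under the thick hydrogel is the most plausible cause of a falling current. Diffusion across 600 µm takes many minutes, so the 100 seconds between pulses may not allow full recovery, and readings could drift downward. However, a 50 µm electrode draws oxygen from a roughly hemispherical region and approaches a steady current even when polarized continuously. These electrodes are on for only a sixth of the time, in a bath that stays air-saturated. Incomplete recovery, gel swelling or gradual loss of platinum activity could spoil an oxygen calibration, but none is likely to erase 96% of the signal in a day in clean buffer.

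Could a broken lead go on looking connected? Saline bridging the gap might carry current, but the joints are dry. A cracked joint whose faces keep touching could also pass, although that is an intermittent fault, and the question concerns lasting breaks. A lasting break will give an unbroken run of low readings, the first of which dates it to about two minutes. One occurring in the final twenty minutes would not complete the run, but would be plain at the end of the trace.

Failures elsewhere in the circuit are distinguishable too. A fault in the instrument would probably affect several channels together, including the stationary ones, while a loose clip would produce a flag that the continuity test of the joint would not confirm. The tips stay immersed, so rocking will not interrupt contact with the solution.

The plan is very likely to show which of these twelve sensors suffer a lasting break, and when. A conditioning study or a different pulse schedule would spend scarce instrument time improving accuracy that the question does not require. The group should run it as written.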